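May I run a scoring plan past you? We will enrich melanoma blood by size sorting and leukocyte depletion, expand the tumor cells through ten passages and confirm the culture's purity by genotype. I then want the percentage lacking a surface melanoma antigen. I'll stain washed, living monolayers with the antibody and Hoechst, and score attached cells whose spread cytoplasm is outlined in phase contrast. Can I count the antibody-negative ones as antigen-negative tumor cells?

A hasty count of DNA-only events would overstate antigen loss in freshly enriched melanoma blood, where bare nuclei make up about half of the nucleated background. Your measurement is different because every object you score has spread cytoplasm in an established tumor culture. A bare nucleus cannot qualify, whether it came through the sorter or from a cell broken later.

Your antibody-negative cells are therefore antigen-negative tumor cells. Stain as planned, divide their number by all the cells scored, and multiply by 100.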